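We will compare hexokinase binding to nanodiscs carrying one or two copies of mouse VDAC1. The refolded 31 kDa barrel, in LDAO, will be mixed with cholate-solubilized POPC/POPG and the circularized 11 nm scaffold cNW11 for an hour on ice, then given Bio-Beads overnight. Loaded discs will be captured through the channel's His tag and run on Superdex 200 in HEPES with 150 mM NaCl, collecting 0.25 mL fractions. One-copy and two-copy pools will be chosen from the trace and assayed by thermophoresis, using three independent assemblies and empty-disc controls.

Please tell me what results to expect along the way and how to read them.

Expect some precipitate after Bio-Beads, empty discs in the nickel flow-through, and loaded discs eluting after any void material. Choosing pools from that trace needs care, because the column senses size and shape, and more protein need not mean a larger particle.

VDAC1 barely protrudes from the membrane, and the closed scaffold limits the circumference without holding the disc round. One barrel leaves room for a broad patch of lipid. Two would stretch across the roughly 9 nm bilayer, displace more lipid and possibly draw the belt into a compact oval. The two-copy discs might thus emerge after the one-copy discs, although I cannot tell how well they will resolve. Their total masses could also be similar.

Collect the peaks separately and treat their occupancy as unknown until cryo-EM class averages show how many barrels each contains. Then read thermophoresis against those counts. Saturable binding beyond the empty-disc response suggests channel binding, and a reproducible affinity difference between verified pools would suggest that occupancy matters.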